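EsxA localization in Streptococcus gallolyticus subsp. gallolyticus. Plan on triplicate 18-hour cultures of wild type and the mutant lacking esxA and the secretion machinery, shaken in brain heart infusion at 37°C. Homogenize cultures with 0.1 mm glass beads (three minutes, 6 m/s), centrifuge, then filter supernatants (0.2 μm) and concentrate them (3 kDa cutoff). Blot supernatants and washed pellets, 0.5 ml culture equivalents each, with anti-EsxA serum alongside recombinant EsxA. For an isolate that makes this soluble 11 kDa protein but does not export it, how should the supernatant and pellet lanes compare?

The cultures are bead-beaten before centrifugation, so the supernatant is really a cleared lysate. Three minutes with 0.1 mm beads at 6 m/s will break a large share of the cells, far exceeding spontaneous overnight lysis. Released EsxA will pass the filter and be retained by the 3 kDa concentrator.

A non-exporting isolate should therefore show a clear supernatant band, probably stronger than the pellet band, which mainly reflects unbroken cells. This mimics secretion, and the mutant cannot expose the error because it makes no EsxA.

Centrifuge intact cultures first, filter the medium, and bead-beat only the washed pellets. Blot for a cytoplasmic marker too. Non-exported EsxA should then appear almost entirely in the pellet.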